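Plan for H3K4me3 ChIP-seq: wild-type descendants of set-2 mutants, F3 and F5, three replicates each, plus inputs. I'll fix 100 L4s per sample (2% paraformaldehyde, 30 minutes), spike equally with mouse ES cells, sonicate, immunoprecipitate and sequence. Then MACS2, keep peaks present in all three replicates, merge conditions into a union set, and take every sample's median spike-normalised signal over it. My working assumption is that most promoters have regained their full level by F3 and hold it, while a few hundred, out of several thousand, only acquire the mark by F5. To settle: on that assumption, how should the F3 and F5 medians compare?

My first thought is whether the union set could manufacture a difference, since F5 will contribute more peaks. But every sample is measured over the same intervals, whether or not a peak was called there. The late promoters will have background signal in F3 and real signal in F5, which is the biology I want to see. Selecting peaks that just clear the threshold in F5 favours it slightly, but requiring all three replicates limits that, and moving the median much would take a large share of the set.

Next I consider what the handling does. Formaldehyde must cross the cuticle, and it also modifies lysines and makes chromatin harder to shear, while sonication must break tough worms alongside fragile mouse cells. These steps affect recovery, but identically treated L4s should suffer equally in both generations. Worms also stick to plastic, so losing ten of a hundred before spiking would shift the worm-to-mouse ratio by roughly 10%. That could obscure a small difference, but has no reason to favour either generation, and the worm-to-mouse ratio in each input lets me correct it.

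That leaves the arithmetic. Suppose 300 of 5,000 promoters, or 6%, sit at the bottom of the F3 ranking. If they remain below the median in F5, the median does not move. If they spread through the usual range, about half cross it, shifting it by about three percentile points of the original distribution. Even if all cross, the shift is only six points. For a typical spread of peak strengths, I would roughly estimate a rise of a few percent to 10%.

So I expect the F3 and F5 medians to be about the same, with F5 at most slightly higher and probably within replicate scatter. The late promoters should show up in a per-promoter comparison, as a distinct group with low F3 signal and a clear F5 gain.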